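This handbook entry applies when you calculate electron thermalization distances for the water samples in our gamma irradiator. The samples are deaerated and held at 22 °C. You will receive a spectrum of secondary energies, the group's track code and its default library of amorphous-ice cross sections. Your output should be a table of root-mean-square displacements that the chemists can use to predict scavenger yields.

1. Replace the elastic library below 100 eV with liquid-microjet-derived mean free paths, keeping the vibrational losses. This matters most, because ice values let electrons wander too far, particularly under 20 eV, and no scale factor suits all energies.
2. Compute σ_el = 1/(nλ_el), taking n = 33.4 nm⁻³. Sample θ from the matching (dσ/dΩ)sin θ and the azimuth uniformly, since collisions favor forward angles. Without angular data, use the liquid momentum-transfer cross section isotropically as a second choice.
3. Verify that σ_el(1 − ⟨cos θ⟩) equals that momentum-transfer value, to catch mismatched inputs.
4. Vary the low-energy extrapolations, because they are assumptions. Start with elastic values rising toward zero energy and vibrational values peaking near 1 eV.
5. Benchmark your build, since other groups' outcomes are mixed. Use photoinjection below 2.5 eV, the 7–8 nm radiolysis root-mean-square separation at 8–14 eV, and approximate slowing-down ranges above a few hundred eV.
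6. If 5–15 eV distances remain long, try ending tracks by transient anion capture. Report both versions, because the mechanism is unproven.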